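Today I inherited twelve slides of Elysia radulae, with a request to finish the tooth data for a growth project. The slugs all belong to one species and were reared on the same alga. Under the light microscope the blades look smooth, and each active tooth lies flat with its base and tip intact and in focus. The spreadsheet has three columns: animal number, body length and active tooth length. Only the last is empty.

Those plain edges would make me cautious if I were scoring denticulation. Fine denticles can escape light microscopy and can occur on only some teeth, so I would need electron micrographs along both limbs. But the empty column asks for length, and the endpoints I need are clearly visible. Denticles elsewhere in the radula would not change that measurement.

I will calibrate against a stage micrometer, measure each active tooth from base to tip using the same landmarks, and enter the values. The light microscope is enough for this job.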